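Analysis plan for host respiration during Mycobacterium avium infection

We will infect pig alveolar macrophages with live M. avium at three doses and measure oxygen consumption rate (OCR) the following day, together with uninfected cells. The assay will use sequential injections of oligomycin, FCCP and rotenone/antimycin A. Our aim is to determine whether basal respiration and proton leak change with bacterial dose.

Both outcomes depend on the background, so we will settle its source first. When human macrophages carry a heavy load of live M. tuberculosis, exposure to FCCP elevates the subsequent OCR under rotenone/antimycin A. Subtracting that value underestimates both outcomes and can take them below zero. If our pig cells share this response, it could masquerade as a dose-dependent loss of respiration.

The first plate will therefore hold uninfected and highest-dose cells, each split between FCCP and vehicle, with the other injections unchanged. We will compare their final rates with each other and with baseline. Positive results alone will not clear the standard calculation, since a smaller inflation would bias them without changing their sign.

If FCCP and vehicle wells finish together and below baseline, we will use the conventional subtraction, retaining vehicle wells where space permits. If FCCP wells finish higher, every dose and the uninfected control will get its own FCCP-free wells. We will then report basal respiration as baseline OCR minus their final OCR, and proton leak as post-oligomycin OCR minus that same value.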